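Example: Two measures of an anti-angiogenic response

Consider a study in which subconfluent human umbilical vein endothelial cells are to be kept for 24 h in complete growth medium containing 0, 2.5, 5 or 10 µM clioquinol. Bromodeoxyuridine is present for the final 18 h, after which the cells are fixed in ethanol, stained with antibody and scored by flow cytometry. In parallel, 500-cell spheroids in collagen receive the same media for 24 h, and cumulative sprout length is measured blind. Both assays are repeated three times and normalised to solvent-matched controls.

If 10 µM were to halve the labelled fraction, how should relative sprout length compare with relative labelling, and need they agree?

Labelling counts cells that were in S phase during the 18 h, whereas sprouting over one day depends mainly on existing cells migrating and elongating. Could death explain the halving? Dead cells largely detach or are gated out, leaving both numerator and denominator, so a halved fraction indicates that fewer of the remaining cells made DNA. It does not mean that half the cells are gone. Even complete arrest would leave each spheroid its original 500 cells to sprout with.

The measures therefore need not agree. If clioquinol only slows proliferation, relative sprout length should stay well above 0.5. A fall to 0.5 or below would suggest an additional effect on invasion or survival in collagen.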